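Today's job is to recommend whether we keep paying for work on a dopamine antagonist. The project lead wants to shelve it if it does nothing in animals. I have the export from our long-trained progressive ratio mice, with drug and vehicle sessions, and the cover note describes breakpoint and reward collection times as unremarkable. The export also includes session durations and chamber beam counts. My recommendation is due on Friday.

Normally I would judge by task scores, but practised, cued responses can stay intact while an antagonist suppresses spontaneous movement. Collection is practised too, so it offers little reassurance. Before shelving anything, I will calculate breaks per minute for each beam and compare drug with matched vehicle sessions within mice. If rates fall, I will report an active compound and recommend trying a longer pretreatment interval before more drug. That would not establish brain entry, and this pattern has limited support, so I would ask for a repeat.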